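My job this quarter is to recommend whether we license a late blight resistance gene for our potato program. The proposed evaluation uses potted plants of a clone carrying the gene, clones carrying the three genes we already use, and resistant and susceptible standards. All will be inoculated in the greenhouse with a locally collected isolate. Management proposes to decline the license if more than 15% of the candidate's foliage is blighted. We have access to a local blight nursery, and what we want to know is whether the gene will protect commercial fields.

Greenhouse scores come from plants raised and infected under one managed set of conditions, so each score describes the gene, the inoculum and those conditions together. That can matter at a cutoff. In wheat common bunt, several genes that pass in the field fail against identical inoculum after prolonged chilling and greenhouse growth. Resistant and susceptible standards give no warning, and neither does a good correlation across breeding lines. I cannot assume that potato blight does the same, but I should find out before turning down a gene.

First, I will ask for an evaluation agreement long enough to cover two field seasons.

Second, I will grow the candidate, our three existing gene carriers and the standards in both the greenhouse and the nursery during the first season. Plant numbers will be similar, the field plots will be in randomized blocks, and one inoculum batch will serve both settings. I will record any naturally arriving blight, which could muddy the comparison.

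Third, I will fix the scoring rule beforehand and assess both sets once the susceptible standard is heavily blighted. If it stays nearly clean, a pass in that setting tells me little.

Fourth, I will list each clone as above or below 15% in each setting and read across the rows. The candidate's own pair of verdicts matters most, however well the rest agree.

Fifth, I will use those pairs to decide. Genes with matching verdicts can continue to be screened indoors. A field pass would support use against this isolate at our site, without guaranteeing other regions or later years.

I will recommend licensing if the candidate passes in both settings and declining if it fails in the field. If it fails only under glass, my best bet is to keep the option open, so I will request a second nursery season and plan any crosses to combine it with other effective genes.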